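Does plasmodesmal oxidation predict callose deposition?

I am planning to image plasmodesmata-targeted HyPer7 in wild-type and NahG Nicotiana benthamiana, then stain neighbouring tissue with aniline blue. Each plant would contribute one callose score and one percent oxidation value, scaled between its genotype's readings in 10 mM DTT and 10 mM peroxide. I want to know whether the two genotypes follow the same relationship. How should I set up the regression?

Change the predictor before fitting anything. At NahG plasmodesmata, DTT drives the HyPer7 ratio up within three minutes, whereas in wild type it drives it down. Your NahG zero would therefore sit too high, and those plants would slide towards low or negative percentages. The regression could then suggest that NahG deposits a different amount of callose at the same oxidation, purely because of the scaling. Ordinary-looking resting ratios would not alert you.

Calculate R = F488/F405 for each plant under identical acquisition settings. Include water-infiltrated wild-type plants, and use R divided by their mean as the predictor for both genotypes. Calibrating only the wild type would leave you with two incompatible axes.

If you later add other lines and want percentages for them, first compare water with 10 mM DTT at three minutes in matched leaves of several plants, requiring a clear fall in every group.

For the present question, fit callose against the normalised ratio, genotype and their interaction, and use the genotype and interaction terms to test whether the relationships differ.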